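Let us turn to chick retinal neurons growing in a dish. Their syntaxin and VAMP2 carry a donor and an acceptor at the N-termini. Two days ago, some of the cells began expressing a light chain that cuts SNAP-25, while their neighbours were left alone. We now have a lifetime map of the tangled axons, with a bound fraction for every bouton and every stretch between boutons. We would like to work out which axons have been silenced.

Most people would look for boutons that have lost their FRET, and they would miss the silenced axons. Cutting SNAP-25 clears post-fusion cis complexes, but the other two SNAREs stay together in boutons, probably as binary complexes encouraged by the active zone. Look instead for shafts near background, and confirm cleavage by staining. Boutons on those axons should remain hotspots. To predict their level, subtract shaft from bouton binding in untreated axons and allow several points more. Cortical cultures suggest roughly 15%, but measure it yourself in chick.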